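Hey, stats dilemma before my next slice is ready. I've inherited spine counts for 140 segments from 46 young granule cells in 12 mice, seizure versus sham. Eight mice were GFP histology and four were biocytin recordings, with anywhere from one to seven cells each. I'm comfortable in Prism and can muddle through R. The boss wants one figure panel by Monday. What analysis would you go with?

I'd use one value per mouse and run a two-way ANOVA on log density in Prism, with treatment and labeling method as factors. Seizures were assigned to mice, so your n is 12, and counting segments or cells as independent would overstate the evidence.

Young granule cells filled in slices can show little more than half the density of perfusion-fixed ones, possibly because new spines retract. The drop seems roughly proportional across groups, so use logs to compare ratios.

- First, tabulate treatment against method. If all four biocytin mice fall in one group, they can't inform the treatment effect, so make the GFP mice your main comparison. If method and treatment coincide completely, no analysis can separate them.
- For each cell, divide total spines by total measured length, then average the cells within each mouse and take the log. Check that cell age and dendritic layer are comparable between groups.
- Fit main effects only, because four biocytin mice can't support a useful interaction test. Back-transform to report the seizure to sham ratio with its 95% confidence interval and p value.
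- Check that the ratio looks similar in the GFP mice alone, and without any mice represented by a single cell.

For the panel, plot spines per micron for sham and seizure within each method, since pooling could create or hide an effect. Show cells as small gray dots and mouse means as larger symbols. Add the group means and confidence intervals calculated from mice, and give the numbers of mice, cells and segments in the legend.

The good alternative is a mixed model, which weights the uneven sampling better and is worth using if several mice have only one or two cells. With one row per segment and the lmerTest package loaded, use lmer(log(density) ~ treatment + method + (1 | mouse/cell), data = d), provided no segment has zero spines. The treatment degrees of freedom should be roughly nine. Prism's nested t test on cell values also works for the GFP subset, but it can't adjust for method.

Choose your main analysis before looking at p values, and ask whoever did the counts today whether they were blind and used the same spine criteria for both methods.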